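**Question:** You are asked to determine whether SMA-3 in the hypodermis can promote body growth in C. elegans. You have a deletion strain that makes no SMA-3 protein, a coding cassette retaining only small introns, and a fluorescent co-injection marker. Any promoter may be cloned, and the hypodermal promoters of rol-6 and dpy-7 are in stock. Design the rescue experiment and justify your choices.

**Model answer:** Interference from residual mutant protein, a common worry in rescue work, cannot arise in this strain.

Restricting a gene to one tissue means placing it under foreign regulation. It then inherits the donor gene's rhythm, so a negative result may reflect either the wrong cells or an unsuitable supply within the right ones.

Both stocked promoters belong to cuticle collagens and oscillate with molting. They can fail to rescue length with a Smad although they function in the hypodermis, possibly because of that oscillation. Relying on them risks falsely excluding the tissue.

I would therefore choose elt-3 first. Because laboratories have had mixed outcomes, I would verify the choice against rol-6, and use the native promoter to establish attainable rescue. For each construct I would found several lines from fluorescent larvae, to avoid selecting for size. I would measure carriers and siblings at 96 hours at 20°C, and again at about 120 hours when all are laying. A partial gain would count as evidence.

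Any construct that failed alone would then be combined with pharyngeal sma-3, driven by myo-2 and marg-1. Rescue exceeding that from the pharyngeal constructs themselves would support a hypodermal contribution.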